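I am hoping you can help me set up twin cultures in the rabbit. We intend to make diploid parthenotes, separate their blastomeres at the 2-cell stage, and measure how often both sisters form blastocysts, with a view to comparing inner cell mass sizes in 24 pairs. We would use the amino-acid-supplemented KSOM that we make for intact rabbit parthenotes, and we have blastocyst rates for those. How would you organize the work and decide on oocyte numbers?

Measure the yield of separated blastomeres before you fix any numbers. In mice, split parthenotes form blastocysts erratically in home-made KSOM(aa), even though intact parthenotes and split fertilized embryos do well in it. That is established for B6C3F1 oocytes activated with strontium and latrunculin B and cultured at atmospheric oxygen. The cause is unknown, and it may or may not happen in rabbits, but it shows that an intact rate can grossly overestimate twin yield.

1. Obtain a commercial single-step human IVF medium, such as Global or G-TL. These support split mouse parthenotes. For rabbits, treat them as candidates worth testing.
2. Activate one batch and separate the blastomeres soon after first cleavage. Assign pairs to your medium or the commercial one, with sisters in the same medium. Using one batch keeps differences in oocyte quality from being mistaken for an effect of the medium.
3. Grow intact parthenotes in both media alongside them.
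4. Culture each blastomere singly, using your normal rabbit temperature, gas and time to blastocyst in both groups. The mouse schedule should not be assumed to transfer.
5. Count pairs with two, one or no blastocysts. Do not rely on survival after separation, which is nearly universal in mice even when later development is poor. Do not rank the media by sister similarity either, since fertilized mouse twins have unequal epiblasts even in commercial media.
6. If only the separated cells fail in both media, look first at the splitting and single-cell culture. If intact embryos also fail, look at the oocytes, activation and incubation.
7. Once you are getting complete pairs, divide 24 by the fraction of split embryos that give one. Divide again by your success fractions for activation, splitting and imaging to obtain the oocyte number.

Stay with your KSOM only if the separated rabbit blastomeres do as well in it as in the commercial medium. Otherwise, switch and budget from the commercial medium's yield.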